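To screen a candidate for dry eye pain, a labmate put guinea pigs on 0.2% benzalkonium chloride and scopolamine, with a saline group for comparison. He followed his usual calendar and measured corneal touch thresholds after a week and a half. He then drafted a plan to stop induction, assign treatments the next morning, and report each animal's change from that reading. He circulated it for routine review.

The baseline needs to move to day 21. His reading falls when these corneas are typically swollen, sometimes ulcerated, and barely responsive, probably from acute injury. There is no touch hypersensitivity yet for a drug to reverse. With the same dosing continued, the surface largely heals and sensitivity overshoots normal, so change from his reading would mix treatment with that transition.

He should keep both agents going, with a veterinarian watching the ulcers against preset humane endpoints. On day 21, he can expect blinking at filament lengths near 50 mm, against about 25–30 mm in controls. He should randomize only if sensitivity is above control levels, dry eye signs remain, and edema and ulcers have mostly cleared. Otherwise, he should reassess welfare and retest later. This check matters because the timing comes from limited evidence.

Treatment should then run from day 22 through day 35 with induction maintained, since the course after withdrawal is not established. Analgesia means movement toward normal, without corneal deterioration, while concurrent vehicle animals remain hypersensitive.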